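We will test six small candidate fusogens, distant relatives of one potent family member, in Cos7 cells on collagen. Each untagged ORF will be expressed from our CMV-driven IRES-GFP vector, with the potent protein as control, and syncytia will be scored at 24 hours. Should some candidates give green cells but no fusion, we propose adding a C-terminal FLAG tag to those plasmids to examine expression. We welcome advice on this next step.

Reviewer's comment: The proposal judges proteins of unknown strength in a construct built for convenience, and only a strong protein vouches for that construct. A strong activity can survive a handicap that makes a faint one undetectable, so the control can pass while real activities are missed.

Here the possible handicap is the IRES-GFP cassette. It can make a weak, functional fusogen score as inactive, although the protein is untagged and the cells are green. Nobody knows why. The applicants could end up investigating a defect that their proteins do not have, and a tag, which can itself disturb abundance or location, would add to the confusion.

I recommend a different order. First move every negative ORF, still untagged, into the same backbone with nothing else on its transcript. Retest beside empty vector and the known fusogen, monitor transfection with GFP in parallel wells, and stain nuclei and F-actin at 18 and 48 hours. Base the activity calls on these plasmids, and only then make tagged versions of candidates that still fail.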